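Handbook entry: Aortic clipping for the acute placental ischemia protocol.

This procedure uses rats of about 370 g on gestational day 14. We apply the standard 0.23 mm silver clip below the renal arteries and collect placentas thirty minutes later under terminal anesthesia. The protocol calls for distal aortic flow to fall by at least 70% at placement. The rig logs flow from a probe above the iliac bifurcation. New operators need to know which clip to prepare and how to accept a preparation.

The logged values come from blood that has passed through the clipped segment, so they show the immediate effect of the narrowing. A standard clip leaves only a small fraction of baseline flow. This defeats experiments seeking a 35–40% reduction, which need a calibrated gap starting near 0.43 mm. Our protocol asks for at least 70%, so the standard clip suits it.

1. Prepare the usual 0.23 mm clip and check it against its spacer, because handling can bend silver.
2. Record ten minutes of baseline at a steady anesthetic depth, so that drift is not mistaken for an effect of clipping.
3. Apply the clip and record for five more minutes. Expect flow to fall by roughly 85%, which is normal for this gap and is no reason to loosen it.
4. Calculate 100 × (1 − postclip flow / preclip flow), and accept values of 70 or more. Using each dam's own baseline allows for differences in resting flow.
5. Collect tissue on schedule and record the restriction as severe, so that later users know what the samples represent.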